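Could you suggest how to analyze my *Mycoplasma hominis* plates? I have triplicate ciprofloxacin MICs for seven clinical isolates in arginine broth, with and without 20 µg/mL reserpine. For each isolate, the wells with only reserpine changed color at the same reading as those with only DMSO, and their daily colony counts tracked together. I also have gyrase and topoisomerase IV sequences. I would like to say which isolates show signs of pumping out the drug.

You can use the standard calculation on the plates you have. The time to distrust 20 µg/mL reserpine is when it holds back growth unaided, because a late color change then passes for a lower MIC. That concern applies to *M. hyopneumoniae*, for which 5 µg/mL is the sensible starting dose. You are working with *M. hominis*, and your matching color times and counts show that these isolates tolerate the usual amount.

For each replicate, divide the ciprofloxacin MIC in the absence of reserpine by the MIC in its presence. Mark an isolate as showing evidence of efflux if the ratio is consistently four or greater. A single twofold step is within ordinary dilution error.

Then tabulate both MICs and the ratio beside your sequence findings. An isolate with an altered target may shift and still be resistant, since the two mechanisms can coexist. Describe positives as having reserpine-sensitive efflux, leaving the transporter unspecified. Describe the others as having no detectable shift, because reserpine does not block every pump.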